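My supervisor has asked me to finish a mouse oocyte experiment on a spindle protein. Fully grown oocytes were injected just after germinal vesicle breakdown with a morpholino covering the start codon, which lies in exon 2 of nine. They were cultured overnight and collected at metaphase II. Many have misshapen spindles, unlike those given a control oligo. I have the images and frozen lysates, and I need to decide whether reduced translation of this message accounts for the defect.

A start codon in exon 2 makes me pause. In cells that are transcribing a gene, a morpholino bound within an internal exon can get that exon skipped. One bridging two exons can also cause intron retention through a match of only twelve bases or thereabouts, though that rests on little evidence. In such cells I would look for both products by RT-PCR.

Both effects need pre-mRNA, however, and these oocytes were injected after germinal vesicle breakdown. Transcription had already stopped, and it stays off through metaphase II. The oligo met only stored maternal messages whose introns were long gone. It cannot change how they were spliced, so I can handle this as an ordinary translation knockdown.

First, I'll check that the oligo matches the mature transcript in our mouse strain, and that the control oligo was given at the same dose and time.

Second, I'll blot lysates from equal numbers of oocytes and normalise to a loading control. A morpholino leaves existing protein in place, so I need to see that the level really is lower by the time of collection.

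Third, I'll have the images coded and score spindle shape blind. I'll compare the groups within each injection session, so that one bad day of handling cannot pass for a phenotype.

Fourth, I'll repeat the injections on the same schedule with a non-overlapping morpholino in the 5′ UTR, because the first could be binding some other stored message.

Fifth, I'll co-inject an mRNA that encodes the protein but lacks the binding site, titrating it so that excess protein does not disturb the spindle itself.

If the protein falls, the second oligo agrees and the mRNA restores the spindles, I'll conclude that normal spindle formation needs translation of this maternal message.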